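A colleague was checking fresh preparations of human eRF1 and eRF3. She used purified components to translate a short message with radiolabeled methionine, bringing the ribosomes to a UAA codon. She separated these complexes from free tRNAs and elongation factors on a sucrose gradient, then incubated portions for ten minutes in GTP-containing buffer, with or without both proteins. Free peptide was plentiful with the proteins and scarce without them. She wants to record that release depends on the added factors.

Most people would leave out the factors and look for a fall in signal, and here that is the right test.

That comparison can mislead when a complete translation mixture runs for hours and the readout is enzyme activity. A mismatched aminoacyl-tRNA can then apparently decode the stop codon, giving a longer enzyme that still works. Dependence must then be sought as larger, RNase-resistant bands on a gel. Laboratories differ on this behavior, so it is worth checking in any such mixture.

Her gradient, however, removed the free tRNAs and elongation factors. The ribosomes have no means of continuing past UAA, and she measures peptide release directly. She has no need to search for extended products.

She should finish the analysis as usual. Express free peptide as a fraction of the total labeled peptide in each portion, subtract the buffer-only fraction to allow for spontaneous hydrolysis, and repeat with independently prepared complexes. Her conclusion that release depends on the added factors is sound.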